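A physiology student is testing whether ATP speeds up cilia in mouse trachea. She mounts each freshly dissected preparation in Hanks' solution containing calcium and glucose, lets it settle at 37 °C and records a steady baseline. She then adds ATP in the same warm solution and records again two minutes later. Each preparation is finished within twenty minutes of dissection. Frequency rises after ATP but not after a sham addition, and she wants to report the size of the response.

**Question 1. When can a rise from baseline be misleading in excised trachea, and is it misleading here?**

It can mislead when the readings are hours apart. Tissue can keep beating for twelve hours in warm 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, but its frequency climbs by roughly a third without any treatment. Without glucose, it falls. Long experiments therefore need untreated tissue from the same animal at every time point. Her readings are two minutes apart, which is far too short for that slow drift to matter. Each preparation's own baseline is a sound reference.

**Question 2. Should she change her solution?**

No. A salt and glucose bath is a simple way to keep tissue working through a long day, although support for it is limited and users should check flow, viability and pH. She has no long holding period, and Hanks' solution already supplies potassium and glucose. Its calcium is also useful, because the response to ATP involves calcium signaling and can depend partly on calcium from outside the cell.

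**Question 3. How should she measure and report the response?**

She should carry out the ordinary paired analysis.

1. She films the same fields before and after addition, for one second at about 300 frames per second, keeping temperature steady because warming also speeds cilia.
2. She checks tissue health with ten seconds at 30 frames per second, counting beating cells and tracking 1 µm beads. Net displacement divided by path length should exceed 0.9 in fresh tissue, whereas about 0.2 indicates Brownian motion.
3. She averages the fields to get one baseline and one ATP value per mouse.
4. She calculates percentage change as 100 × (after − before) / before.
5. She reports the mean change and its confidence interval across mice, alongside the sham result.

She can attribute the rise to ATP without any correction for time in the bath.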